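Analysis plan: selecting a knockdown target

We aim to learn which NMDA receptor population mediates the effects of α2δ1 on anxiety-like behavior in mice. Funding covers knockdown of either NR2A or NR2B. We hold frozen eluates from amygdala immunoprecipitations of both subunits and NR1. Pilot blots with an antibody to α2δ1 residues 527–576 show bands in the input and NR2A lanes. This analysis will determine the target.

Target selection will wait until each eluate has been divided and blotted for the α2 N terminus and δ1, alongside input and IgG controls. The pilot antibody can overlook α2δ1 bound to particular partners despite a strong input, making shared binding appear exclusive to NR2A. The evidence is sparse, and differing glycosylation is only a possible cause, so we will compare the probes directly. Both new signals reproducibly above IgG will count as association. We will exclude NR2B on binding grounds only if it is well captured and every probe is negative.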